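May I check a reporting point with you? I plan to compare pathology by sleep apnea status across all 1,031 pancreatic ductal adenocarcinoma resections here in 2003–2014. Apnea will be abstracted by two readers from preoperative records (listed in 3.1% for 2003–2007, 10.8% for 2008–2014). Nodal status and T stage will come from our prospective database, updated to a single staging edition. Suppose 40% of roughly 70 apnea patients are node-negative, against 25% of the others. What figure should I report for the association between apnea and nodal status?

My first thought is 40% over 25%, so apnea patients are 1.6 times as likely to be node-negative. But recorded apnea more than triples between periods, so could this just reflect changing practice?

Let me put rough numbers on that. Your rates imply that about 76% of apnea patients had surgery in the later period, against about 46% of the others. With that 30-point imbalance, a 10-point rise in node negativity between periods would produce only about 3 points of your 15-point gap. Explaining it all would take a rise of around 50 points, which is implausible when only about a quarter of the whole cohort is node-negative. Besides, node examination generally became more thorough over those years, which finds more metastases and would work against your result.

So the association holds. I'd report 40% versus 25% node-negative, a ratio of 1.6 with a rough 95% confidence interval of 1.2–2.2, labelled as unadjusted. The corresponding odds ratio is 2.0, and I'd expect stratifying by period to change either figure only modestly.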